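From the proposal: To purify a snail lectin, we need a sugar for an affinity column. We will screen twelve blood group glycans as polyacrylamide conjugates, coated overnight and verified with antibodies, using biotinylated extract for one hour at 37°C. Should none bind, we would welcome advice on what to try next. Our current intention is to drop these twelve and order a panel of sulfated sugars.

Review: All twelve candidates will be judged in a single artificial setting. A molecule taken out of its usual surroundings can lose the contacts or posture that let it bind, so a true partner may be rejected. In one variant of the blood protein alpha-1-antitrypsin, a fucose sugar favours complex formation with elastase, yet trimming the tips of its chain erases the advantage. The fucose is still there, but probably needs those tips to act.

Here, too, the sugar could be present and ineffective. Your antibodies will show that it is on the plate, without showing that the lectin can reach it, and you might abandon the very ligand you need. Evidence for this is limited, and poor access is only a suspected explanation.

A glycan can nevertheless be negative on one carrier and bind on another, so retest these twelve before buying new ones. Coat polyacrylamide and human serum albumin versions side by side at about 10 µg/ml, subtracting each glycan-free carrier's signal. Titrate the extract at both 4°C and 37°C, and include phenotyped secretor and nonsecretor saliva. Drop a candidate only if both carriers fail at both temperatures, with working controls and no contradiction from saliva.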